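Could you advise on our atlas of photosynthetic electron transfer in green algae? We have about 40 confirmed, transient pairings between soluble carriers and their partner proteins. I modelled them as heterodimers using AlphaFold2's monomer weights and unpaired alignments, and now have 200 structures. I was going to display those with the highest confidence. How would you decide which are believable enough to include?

Select by interface energy after constrained relaxation. Put every structure through Rosetta FastRelax, restraining backbone and side chains to their input positions with ramping disabled, to ease clashes. Then obtain REF15 cross-interface energies from InterfaceAnalyzer, using about −16 Rosetta units or lower as a starting criterion. Confidence is poorer at telling moderately accurate poses from wrong ones. That includes interface pLDDT, which is scarcely better than pTM and competes with energy only for the most accurate models. Reports from other groups vary, so validate both ranking and threshold on solved electron-transfer complexes.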